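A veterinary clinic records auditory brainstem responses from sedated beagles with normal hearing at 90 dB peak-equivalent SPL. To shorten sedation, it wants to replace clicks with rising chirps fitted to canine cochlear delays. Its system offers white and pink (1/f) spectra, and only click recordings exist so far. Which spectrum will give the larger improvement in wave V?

**What would a hasty answer get wrong?**

It would choose pink, reasoning that low frequencies are the most dispersed and have the most to gain from realignment. That overlooks a loss at the cochlear base. Intense low frequencies also excite the base, and a chirp probably shrinks the response there by separating that drive from the local high-frequency drive.

**Why might white do better?**

In humans, a pink tilt deepens the basal loss without raising the percentage gain at the apex, so even wave V benefits less. The evidence is limited, and the ordering needs checking in dogs.

**How should the clinic check?**

For each spectrum, record clicks and chirps matched in magnitude spectrum and energy, both in quiet and in matched noise highpass-filtered at octave steps spanning canine hearing. Subtract successive responses to isolate bands. Align click and chirp within each band, integrate absolute amplitude around wave V, and calculate 100 × (chirp − click)/click, bootstrapping over dogs. Negative basal values reveal a loss that shifted click recordings could never show.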